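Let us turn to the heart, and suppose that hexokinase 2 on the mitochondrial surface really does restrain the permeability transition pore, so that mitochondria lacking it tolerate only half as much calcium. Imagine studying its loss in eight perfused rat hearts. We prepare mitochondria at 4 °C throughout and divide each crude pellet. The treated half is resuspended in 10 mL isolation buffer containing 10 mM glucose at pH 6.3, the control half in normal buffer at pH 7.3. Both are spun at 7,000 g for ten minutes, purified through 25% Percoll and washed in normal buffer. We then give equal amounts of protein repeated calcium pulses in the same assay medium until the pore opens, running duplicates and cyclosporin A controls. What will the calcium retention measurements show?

The predicted halving requires that hexokinase 2 actually leave the mitochondria. It starts on the outer membrane, and the established metabolite trigger for its release is its product, glucose-6-phosphate. Glucose is not an equivalent releasing agent, and mild acidity alone is unlikely to strip the enzyme during a brief, cold exposure.

Could the preparation make enough glucose-6-phosphate itself? No ATP is added, and most cytosolic nucleotide was discarded with the earlier supernatant. As a rough estimate, 10 mg of mitochondria carrying 5 nmol ATP per mg could yield only 5 μM product in 10 mL, even with complete export and conversion. At 4 °C, the yield should be lower still.

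Most hexokinase therefore stays bound, sediments at 7,000 g and accompanies the mitochondria through Percoll, with incidental losses similar in both halves. What gets left behind is the glucose and acidic buffer. Acid inhibits pore opening, but washing and the common assay medium should remove that effect. Equal protein loads then deliver essentially equivalent mitochondria to the calcium pulses.

Calcium retention will most likely be about the same in treated and control halves, with cyclosporin A increasing it in both. This would not refute the supposed protection, because the enzyme was never substantially removed. The treatment should instead use glucose-6-phosphate, for example 10 mM at pH 6.3, alongside a pH-matched control. Hexokinase 2 loss from the final pellet and its appearance in the treatment supernatant should be confirmed by immunoblot before calcium retention is interpreted.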